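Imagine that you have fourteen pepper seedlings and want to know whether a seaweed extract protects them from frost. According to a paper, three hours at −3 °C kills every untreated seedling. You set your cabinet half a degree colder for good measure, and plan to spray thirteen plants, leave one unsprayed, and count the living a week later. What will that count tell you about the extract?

A published "all died" can rest on a single plant, and one death is statistically compatible with survival as high as 95%. Even in your colder cabinet, half might live unaided. Your lone control would then die on a coin toss, while six or seven sprayed plants made a useless extract look good. We have little evidence on how often lethal conditions fail to carry over, so measure it yourselves. Randomize seven seedlings to each group, freeze them together, and claim protection only if Fisher's exact test supports a difference.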